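The inhibitory cascade model is used to predict a mammal's third molar size from the first two. The same teeth can lie above the prediction by length and below it by area, because width varies differently along the row. A narrow interval obtained one way thus gives no assurance that another reasonable approach will agree.

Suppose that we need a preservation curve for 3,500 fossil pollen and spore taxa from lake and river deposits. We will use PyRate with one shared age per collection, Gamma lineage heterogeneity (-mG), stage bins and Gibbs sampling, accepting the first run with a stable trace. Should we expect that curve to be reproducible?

Accepting one chain resembles measuring only length, since the uncertainty excludes the alternative never tried. Stages could be labelled well or poorly sampled with undue confidence. However, conflicting tooth measures both merit reporting, whereas conflicting chains call for rerunning.

Gibbs sampling with -mG can give stable but sharply conflicting replicates on large marine datasets, probably through poor mixing. Treat this as a suspected risk for pollen.

1. Omit -mG unless long independent runs agree, and state that omitting it ignores lineage differences.
2. Run ten age-randomised replicates for 10 million iterations with 10% burn-in, extending until all effective sample sizes exceed 200.
3. Compare Gibbs with Metropolis-Hastings on a subset. Without -mG, they should match closely.
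4. Overlay preservation rates before pooling. If they disagree widely, run independent chains on identical ages to separate nonconvergence from dating uncertainty.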